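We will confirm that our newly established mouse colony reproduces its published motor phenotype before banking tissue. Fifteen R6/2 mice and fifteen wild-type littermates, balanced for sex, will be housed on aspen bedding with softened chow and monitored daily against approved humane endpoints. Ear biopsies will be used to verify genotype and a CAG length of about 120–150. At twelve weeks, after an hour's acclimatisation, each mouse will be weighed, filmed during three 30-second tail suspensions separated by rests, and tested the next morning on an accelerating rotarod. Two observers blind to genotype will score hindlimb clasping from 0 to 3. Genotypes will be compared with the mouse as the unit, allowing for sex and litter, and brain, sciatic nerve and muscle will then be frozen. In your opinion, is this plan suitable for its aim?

For this colony to show its expected phenotype, the mice must first carry the expected repeat. CAG length is unstable across generations in R6/2, and large expansions can delay disease. You are sizing it directly, however, and ear tissue is a reasonable guide to inherited length even though repeats expand further in parts of the brain. At about 120 to 150 repeats, clasping and rotarod impairment should be well established by twelve weeks.

That age is fairly late in the disease, so the worst affected animals could reach humane endpoints before testing. Their loss would tend to shrink the genotype difference, and the expected effect is large enough that a few losses from fifteen should not conceal it. Softened chow and daily monitoring also reduce the chance that you are simply measuring dehydration or poor access to food.

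The tests themselves could lose information if clasping were brief or the mice were tired. Three filmed suspensions of 30 seconds give ample opportunity to see it, and the overnight gap makes carryover to the rotarod unlikely. Handling can provoke seizures in this line, but acclimatisation, rests and your endpoints are proportionate safeguards. Body weight influences rotarod performance, yet lighter mice generally have an advantage, so weight loss is unlikely to create a false deficit. Muscle wasting may contribute to falls, but it is part of the phenotype, and you are not claiming a purely neural cause. Recent exercise could shift some transient signals in the banked tissue, although that does not undermine colony validation or general tissue banking.

I think the plan suits its aim, and I would go ahead as written. It uses two complementary motor measures at an appropriate age, with littermate controls and verified repeat lengths. I am quite confident that the risk of either missing the expected phenotype or confirming it falsely is low.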